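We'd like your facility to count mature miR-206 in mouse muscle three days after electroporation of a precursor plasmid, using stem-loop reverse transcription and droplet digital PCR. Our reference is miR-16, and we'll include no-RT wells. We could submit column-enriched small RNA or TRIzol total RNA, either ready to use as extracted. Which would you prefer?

People often fear losing the reference during enrichment, but miR-16 stays in the same fraction as your target.

What matters more is that the tissue contains both a transcript and many copies of its coding sequence. Counting molecules precisely doesn't establish which kind they came from, and removing a step tests only for impostors that bypass it.

Plasmid in your total RNA could thus yield extra positive droplets and overstate production. We suspect this from qPCR on transfected cells, and would need to check it for muscle and droplets.

Stem-loop assays can pick up precursor-encoding DNA even with hydrolysis probes. No-RT wells miss most of it, probably because the signal arises when reverse transcriptase copies DNA. Send the enriched fraction, which on limited evidence carries no significant DNA. We will first compare DNase-treated and mock-treated aliquots, whose miR-206 to miR-16 ratios should agree if DNA contributes little. Any total RNA you send should be treated by default, with 4 units of DNase I per 5 µg for an hour at 37°C, followed by inactivation.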